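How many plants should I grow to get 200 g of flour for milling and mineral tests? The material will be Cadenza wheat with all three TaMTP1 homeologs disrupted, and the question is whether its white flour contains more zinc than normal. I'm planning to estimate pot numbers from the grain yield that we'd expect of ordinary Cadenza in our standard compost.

No number of compost pots will do, since zinc toxicity makes this genotype completely sterile there. Restore seed set by washing seedling roots and replanting in half sand, half perlite by volume. Until harvest, give three feeds weekly containing 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES at pH 5.8. Grow wild-type comparators identically, and calculate pot numbers from yields in that system, allowing for milling losses.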